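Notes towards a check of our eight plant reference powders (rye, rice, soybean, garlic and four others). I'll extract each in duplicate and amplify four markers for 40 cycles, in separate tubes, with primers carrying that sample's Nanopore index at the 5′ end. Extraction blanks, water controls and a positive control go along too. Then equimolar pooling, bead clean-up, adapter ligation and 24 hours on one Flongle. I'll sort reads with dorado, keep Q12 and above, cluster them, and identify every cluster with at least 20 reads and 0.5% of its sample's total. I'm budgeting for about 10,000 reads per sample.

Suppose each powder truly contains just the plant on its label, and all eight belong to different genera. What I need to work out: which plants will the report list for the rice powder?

The report should list only rice (Oryza), probably as several clusters representing the markers that amplified.

Could misread indexes or tag swapping put rye or garlic into the rice bin? At 10,000 reads, the 0.5% rule is the stricter cutoff, so a foreign cluster needs 50 reads. Nanopore indexes are long and distinct enough that a Q12 read with a few errors will normally be assigned correctly or left unclassified. The indexes also go on in separate tubes, and there is no PCR after pooling to swap them.

As a rough estimate, allow 0.1% misassignment. The other seven samples supply 70,000 reads, of which about 70 would stray and about 10 would land in rice. Those would be split among seven plants and four markers, leaving a read or two per cluster at most. Even ten times that leakage would fall well short of 50 in any one cluster.

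Stray reads will therefore drop out at the filter, and both rice extractions should give the same single-plant result.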